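The short SV40 tag that sends Cas9 into the nucleus of the yeast Komagataella phaffii serves another gene editor, MAD7, badly. A tag from the yeast's Set7 protein usually gives far more editing, possibly through better delivery. Targeting that suits one passenger may fail another, and the passenger's activity gets the blame.

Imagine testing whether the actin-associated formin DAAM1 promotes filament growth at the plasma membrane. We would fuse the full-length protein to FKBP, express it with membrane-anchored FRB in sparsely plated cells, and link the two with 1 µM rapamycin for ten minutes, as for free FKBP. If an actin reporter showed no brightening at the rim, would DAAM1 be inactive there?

Here the borrowed targeting method is rapamycin, with free FKBP in Cas9's position and DAAM1 in MAD7's. Free FKBP arrives in minutes, but DAAM1 is barely enriched after an hour. A dim rim would invite a false verdict of inactivity.

The remedy differs from swapping tags, because actin is probably holding this passenger back. Set it loose with 500 nM latrunculin A, added with the rapamycin. Allow about 15–20 minutes, checking every minute for actin foci and DAAM1 at the membrane. Then remove the latrunculin with three quick washes of warm medium containing 1 µM rapamycin, and start imaging right away to see where actin returns.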